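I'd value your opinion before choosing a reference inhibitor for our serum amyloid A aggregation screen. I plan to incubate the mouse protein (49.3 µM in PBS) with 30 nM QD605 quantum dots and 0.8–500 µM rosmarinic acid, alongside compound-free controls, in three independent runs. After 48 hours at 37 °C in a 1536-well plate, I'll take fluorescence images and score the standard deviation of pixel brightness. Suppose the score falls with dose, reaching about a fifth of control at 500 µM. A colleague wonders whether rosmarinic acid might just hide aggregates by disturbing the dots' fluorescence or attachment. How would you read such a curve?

The standard deviation of pixel brightness measures how unevenly the dots are distributed. Dispersed dots give a smooth field, whereas dots gathered on aggregates give bright patches. A lower score could therefore reflect fewer aggregates, dimmer dots or poorer labelling.

Dimming is chemically possible, because rosmarinic acid contains catechols that can oxidise to quenching quinones over 48 hours. However, the score scales roughly with brightness, so this explanation needs about an 80% loss of signal. Commercial QD605 dots normally have a protective shell and polymer coat that limit contact with the core. Rosmarinic acid also absorbs mainly in the ultraviolet, far from the emission, and the short optical path limits absorption by any brown products under visible excitation. Modest dimming at the top dose is plausible, but a fivefold loss is unlikely and would be obvious in the raw mean intensity.

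Interference with attachment would preserve mean brightness, so it needs separate consideration. The compound would have to prevent most labelling while leaving aggregation intact. With roughly 1,600 protein molecules per dot, growing aggregates offer abundant binding surface and can also trap dots physically. A tenfold excess of polyphenol over protein might weaken these contacts, but binding extensive enough to abolish them would probably disturb protein assembly too. That would fit rosmarinic acid's established activity against other amyloid proteins.

The curve is therefore best read as real, dose-dependent inhibition of aggregation, and rosmarinic acid is a reasonable reference inhibitor. Similar mean brightness across doses at fixed exposure would answer the quenching objection from the existing images, and a single comparison of pelleted protein at zero and 500 µM could address attachment. The fifth of control should be reported as an imaging score, since it is not proportional to aggregate mass and does not register small soluble oligomers.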